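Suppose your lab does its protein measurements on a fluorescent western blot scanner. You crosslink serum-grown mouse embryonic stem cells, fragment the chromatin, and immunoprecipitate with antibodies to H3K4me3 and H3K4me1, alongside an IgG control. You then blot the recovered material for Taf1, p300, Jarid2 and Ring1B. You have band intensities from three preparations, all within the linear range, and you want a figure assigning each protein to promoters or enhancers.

Most of us would start by picking the brighter band, reading H3K4me3 as promoter and H3K4me1 as enhancer. That is reasonable for Taf1, which concentrates at active promoters full of H3K4me3. But a band sums protein recovered from marked fragments anywhere in that protein's territory. Jarid2 binds bivalent promoters and spreads through kilobases around them, where the two marks can be equally sparse. Expect two similar bands, with H3K4me1 slightly ahead. Your figure would then put a promoter protein at enhancers.

So identify the Polycomb proteins first. Jarid2 belongs to PRC2 and Ring1B to PRC1, and both get an "unreliable" flag. Ring1B keeps its flag even if it lands on the promoter side, because the narrow margin is more predictable than the winner. Three agreeing blots cannot clear either protein, since each samples the same territory.

For every protein well above IgG, print the H3K4me3/H3K4me1 ratio beside the call. Describe an enhancer result for Jarid2 as possible binding around repressed promoters. The direction of the lean rests on limited evidence, so inspect both marks across its full ChIP-seq domains.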